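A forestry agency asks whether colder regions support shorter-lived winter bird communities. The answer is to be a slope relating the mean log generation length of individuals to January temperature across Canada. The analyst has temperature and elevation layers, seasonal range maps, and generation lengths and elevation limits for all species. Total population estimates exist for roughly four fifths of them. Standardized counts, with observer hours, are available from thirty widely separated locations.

Each population estimate is a single number for an entire range, so it contains no information about where along the temperature gradient that species is common.

Consider a cell with S species, each with local abundance n and log generation length t. Write each abundance as n = m(1 + d), where m is mean abundance and the deviations d sum to zero. The mean over individuals becomes

Σnt/Σn = Σt/S + Σdt/S.

The last term equals r × CV × SD, where r is the correlation of n with t, CV is the coefficient of variation of n, and SD is the standard deviation of t. When abundance is unrelated to generation length, this term has no consistent sign, and Σt/S carries little bias.

Weights of population divided by range area substitute a different set of deviations. These are very uneven and recur across cells, so the range edges of a few heavily weighted species can create or hide a temperature trend. Equal weights are therefore the starting point.

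1. Clip winter ranges to elevation limits and overlay them on an equal-area grid. Retain species without population estimates.
2. Calculate Σt/S in every cell.
3. Divide counts by observer hours, and correlate log abundance with t within each location. Strong correlations warn that common species' traits are underrepresented.
4. At held-out locations, calculate Σnt/Σn. Regress mapped on observed means and record R² and slope.
5. Switch to abundance weights only if they improve this validation, including when both maps use the same species.
6. Regress the chosen cell means on January temperature, allowing for spatial autocorrelation, and fit the same relationship to the counted locations alone.

Such maps may retain less than half of a real gradient, so tell the agency that the temperature slope may be understated. Validation so far is geographically narrow and relies on imperfect counts, which makes the direct comparison in step 6 valuable.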